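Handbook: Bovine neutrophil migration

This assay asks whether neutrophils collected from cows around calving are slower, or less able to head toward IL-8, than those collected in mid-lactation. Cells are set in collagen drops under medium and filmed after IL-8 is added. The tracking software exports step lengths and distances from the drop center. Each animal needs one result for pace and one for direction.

Adding equal IL-8 to gel and medium does not guarantee equal free IL-8. Cells may still creep outward, so subtracting this condition can understate chemotaxis, proportionally most in weak responders.

1. Prepare drops with IL-8 outside only, inside only, in both places and in neither. Direction and pace need different controls.
2. Use one frame interval and analysis window, because both affect the results. Divide mean change in radius by the interval for outward velocity v, and mean step length by the interval for speed s.
3. Score direction as v(outside) − v(neither), after confirming that v(neither) is near zero. This reference cannot contain a gradient of added IL-8.
4. Check that v(inside) is negative, which shows that cells follow the attractant. Its size may differ because exposure differs.
5. Score pace as s(both) − s(neither), since this captures stimulation with little directional cue.
6. Record v(both) for every cow without applying a fixed correction. Evidence for the drift is slim, and adsorption to collagen is only one possible cause.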